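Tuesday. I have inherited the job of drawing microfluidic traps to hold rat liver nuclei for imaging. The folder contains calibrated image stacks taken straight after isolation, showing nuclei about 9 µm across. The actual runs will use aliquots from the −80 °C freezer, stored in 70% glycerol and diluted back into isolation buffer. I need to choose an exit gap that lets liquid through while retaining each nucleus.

Sizes like these get recorded on preparation day, before anything reaches the freezer. My traps will receive stored nuclei, which may stay shrunken despite dilution and slip through.

I'll provisionally scale width by 0.74, giving roughly 6.7 µm, and height by 0.67. Those factors come from adhered human nuclei and are uncertain for suspended rat ones. Before drawing, I'll divide one batch and image at least 20 nuclei fresh and 20 thawed in running buffer, checking again at loading time. The gap must retain the small end of that thawed population.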